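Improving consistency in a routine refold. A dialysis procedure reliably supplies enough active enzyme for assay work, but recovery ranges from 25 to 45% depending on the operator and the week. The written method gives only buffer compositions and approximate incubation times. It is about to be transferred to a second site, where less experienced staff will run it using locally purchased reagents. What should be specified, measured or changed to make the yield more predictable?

I'd first fix the starting protein concentration, final buffer pH and dialysis schedule, as these are the likeliest sources of variation. Watch your highest and lowest yielding operators refold the same stock side by side, and write down what they do differently. Then specify the following.

1. Standardise pellet washing and solubilisation, then dilute to a measured concentration, within 10% of that used in your best runs.

2. Give weights, order of addition and final pH at a stated temperature. Name each salt form and hydrate, especially for any arginine, since the free base can raise a weak buffer to about pH 10 and the hydrochloride does not. That rise may help some proteins stay soluble, so if you use the base, compare adjusted and unadjusted baths before specifying whether to correct the pH.

3. Make any urea and thiol solutions on the day, without heating.

4. Fix tubing cutoff and width, fill volume, bath ratio and stirring, which together set the rate of denaturant removal.

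5. Prechill baths to a measured temperature and set time windows, such as 16 to 18 hours for "overnight".

6. Record soluble recovery and specific activity separately, with a frozen reference enzyme in each assay, to distinguish aggregation, misfolding and assay drift.

Send the second site a checklist, reference starting material and a set of your reagents. Have them do three runs alongside their local reagents, against an agreed target such as 30% recovery at normal specific activity. If only the local set fails, swap reagents singly. If both fail, check handling, water and equipment.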